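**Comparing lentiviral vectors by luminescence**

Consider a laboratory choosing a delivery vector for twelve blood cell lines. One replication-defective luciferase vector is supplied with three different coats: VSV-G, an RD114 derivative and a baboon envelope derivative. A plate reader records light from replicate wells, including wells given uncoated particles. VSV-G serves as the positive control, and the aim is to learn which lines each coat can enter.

Light requires both entry, which depends on the coat, and reporter expression, which depends on the shared core. Reproducible transduction above background with any coat therefore shows that a line can report entry. Test all coats on all lines, and retain every line that passes with at least one. Excluding VSV-G failures would lose cells that merely resist that route, while dividing by VSV-G would exaggerate their other signals. Instead, compare each stock's background-subtracted, unsaturated signal with its signal in a fixed susceptible line. Lines that never glow remain unresolved.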